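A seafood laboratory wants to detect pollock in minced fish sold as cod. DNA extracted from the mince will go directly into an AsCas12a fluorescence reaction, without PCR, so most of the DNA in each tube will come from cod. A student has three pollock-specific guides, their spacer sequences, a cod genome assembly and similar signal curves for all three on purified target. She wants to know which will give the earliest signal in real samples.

**1. Why not pick the guide with the fewest partial matches in cod?**

Cas12a pauses at decoys, which are sites carrying both a PAM and a matching seed. The time lost depends on the length of each pause as well as the number of sites. Guides with equally frequent decoys can therefore suffer severalfold different delays. Counts are secondary, though abundant repeats deserve attention.

**2. How should she rank the guides?**

She should read the eight spacer bases next to the PAM on each guide strand. Seeds with roughly five or more purines (A or G) come first, and low GC content decides among them. Pyrimidine-rich seeds, especially uracil-rich ones, come last because they tend to be slowed most.

**3. How can she confirm her choice?**

These rules rest on few guides in synthetic DNA, and scarce targets are untested. She should run triplicates with and without cod DNA at working concentrations, subtract no-target controls, and find the time to half of plateau fluorescence. The shortest half-time with cod DNA wins.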